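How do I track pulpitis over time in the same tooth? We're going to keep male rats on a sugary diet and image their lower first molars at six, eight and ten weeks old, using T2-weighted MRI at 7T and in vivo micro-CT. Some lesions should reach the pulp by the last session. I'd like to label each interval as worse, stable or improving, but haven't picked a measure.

Best answer. To turn a change in signal into a direction of disease, you need each level of signal to mean one thing. When health and mild disease look alike, and severe disease moves the signal the unexpected way, a time course can tell the story backwards.

That is the trouble with pulp brightness. Horns are nearly always bright in sound young rat molars (cusp wear may be why), while pulp around an exposure darkens, possibly from reduced free water. A steadily deteriorating tooth could read as inflamed at six weeks, stable at eight and recovering at ten.

Follow the shape of the signal across adjacent slices, alongside the micro-CT stage and sound teeth of each age. Brightness restricted to the horn isn't evidence of early pulpitis, though only histology can exclude it. Score extension into more of the coronal pulp as probable worsening, even with an unchanged peak, and expect it mainly under inner-third dentin lesions. Score a new dark zone at an exposure as the most severe stage, never as improvement. After the final scan, check those calls with CD43 and CD68 staining.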